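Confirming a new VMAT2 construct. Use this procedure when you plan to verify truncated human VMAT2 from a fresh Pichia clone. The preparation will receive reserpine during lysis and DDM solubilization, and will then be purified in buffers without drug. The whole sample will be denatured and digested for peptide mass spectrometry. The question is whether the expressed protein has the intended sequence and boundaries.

1. Purify as planned, with no further reserpine. Timing matters when you need a filled binding site, because extraction-only dosing sends some of this protein into a host oxidase complex that emerges empty. Such work calls for 100 µM reserpine for 2 hours on ice after purification, plus an occupancy check, as laboratories get different results. Here the protein will be unfolded, so occupancy cannot affect the answer.

2. Run SDS-PAGE and excise the VMAT2 band. This removes detergent and most accompanying yeast protein. Avoid boiling, which can aggregate membrane proteins.

3. Reduce, alkylate and digest separate portions with trypsin and chymotrypsin. The second enzyme improves coverage of membrane helices, which have few tryptic sites.

4. Search the spectra against both the intended construct and the Pichia proteome, so that host peptides are assigned correctly.

5. Inspect the terminal and junction peptides, since they define the truncation, and cover any gaps by sequencing the insert. If everything agrees with the design, accept the clone and bank it.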